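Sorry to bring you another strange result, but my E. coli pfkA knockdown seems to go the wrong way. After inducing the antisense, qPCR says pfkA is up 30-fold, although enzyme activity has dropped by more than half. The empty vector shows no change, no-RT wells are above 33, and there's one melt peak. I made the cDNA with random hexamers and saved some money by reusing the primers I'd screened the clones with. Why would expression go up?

You are almost certainly measuring the antisense RNA itself. If your screening primers amplify the insert, random hexamers give them cDNA from both strands, and the abundant antisense swamps the mRNA with an identical product. The enzyme assay suggests your knockdown works.

- Rerun your existing cDNA with primers amplifying 80 to 150 bp of pfkA, one inside the antisense fragment and one wholly outside, so the antisense cannot amplify. The increase should disappear. A pair further downstream can miss loss confined to the binding site, though this may not apply in E. coli, so compare both positions once.
- If there is no room outside the fragment, reverse transcribe with a tagged primer complementary to the mRNA, then amplify with tag and gene primers. Include a no-primer RT control to detect self-priming.

Don't worry if the mRNA barely falls, since antisense can block translation without much degradation. Activity is your better measure, and some of what remains will be PfkB.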